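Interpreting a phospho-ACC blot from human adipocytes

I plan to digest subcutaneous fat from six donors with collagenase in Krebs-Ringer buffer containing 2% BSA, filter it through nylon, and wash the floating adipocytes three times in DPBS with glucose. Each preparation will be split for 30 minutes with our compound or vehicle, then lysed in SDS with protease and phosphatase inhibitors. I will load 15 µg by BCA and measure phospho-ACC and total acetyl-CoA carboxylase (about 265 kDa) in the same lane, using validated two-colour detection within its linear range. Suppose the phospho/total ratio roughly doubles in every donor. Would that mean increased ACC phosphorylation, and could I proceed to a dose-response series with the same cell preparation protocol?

The number we are trusting most casually is the 15 µg. Adipocytes contain little protein for their volume, and ours will have been sitting in 20 mg/ml BSA. Even after three washes, albumin could account for an appreciable share of the BCA reading, and residual lipid could inflate it further. We might therefore load less cellular protein than we think, and different amounts from tube to tube.

But could that manufacture a doubling? We are dividing phospho-ACC by total ACC in the same lane, so underloading lowers both together. It would matter if either band left the linear range, but our detection is validated and within it. Albumin runs near 66 kDa, too far from 265 kDa to plausibly mask our bands or compete locally for the membrane. Carryover would compromise a claim about ACC per microgram, which we aren't making.

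We might also wonder whether collagenase digestion and handling activate AMPK, raising phosphorylation before treatment begins. They can, but compound and vehicle come from the same preparation and share that history, and the washes supply glucose. A raised baseline would more likely compress the response than create one in six donors. Similarly, leftover albumin could bind some compound, but it would be shared across aliquots and would tend to weaken the effect.

Could the denominator be falling instead? Losing half of a long-lived enzyme in 30 minutes, while sparing its phosphorylated form, is implausible. SDS with inhibitors also leaves little opportunity for the samples to diverge after lysis. Whether the compound stimulates a kinase or restrains a phosphatase remains open, but either would be a real rise in phosphorylation.

Yes, we can confidently read a consistent doubling as increased ACC phosphorylation at the site our antibody detects, and go ahead with the dose-response series using the same cell preparation protocol.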